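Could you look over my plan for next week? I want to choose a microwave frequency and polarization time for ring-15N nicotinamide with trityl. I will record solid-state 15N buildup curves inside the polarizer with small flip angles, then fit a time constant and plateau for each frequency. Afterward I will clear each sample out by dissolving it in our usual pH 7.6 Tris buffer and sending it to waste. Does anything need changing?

Your measurement finishes while the sample is still frozen, before it touches the buffer. Medium pH matters when the dissolved sample travels to a spectrometer: in at least one setup, neutral transfer erases nicotinamide's ring signal, whereas pH 12–13 preserves it. Other labs' findings vary, so compare both routes if you later add liquid-state detection. Nothing during dissolution can alter a buildup curve you have already recorded. Keep the temperature and flip angle constant, choose the frequency and time from your fits, and carry on with your usual Tris buffer.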